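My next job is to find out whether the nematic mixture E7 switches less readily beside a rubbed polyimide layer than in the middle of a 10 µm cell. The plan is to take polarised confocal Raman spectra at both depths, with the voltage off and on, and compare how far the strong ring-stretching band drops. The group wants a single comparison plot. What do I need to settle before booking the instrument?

A hasty plot could pass off a change in light collection as a difference in switching. In 5CB on rubbed PMMA, the raw gap between depths is mostly optical and largely vanishes on normalising to 625 cm⁻¹. That isn't established for E7 on polyimide, so I'll start by validating a polarisation-insensitive E7 band, N, and measuring N_off/N_on at both depths. With S as my ring band, I'll plot R = (S_off/N_off)/(S_on/N_on) for resolved positions. I'll report different reorientation only if the gap survives in R and beats the noise.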